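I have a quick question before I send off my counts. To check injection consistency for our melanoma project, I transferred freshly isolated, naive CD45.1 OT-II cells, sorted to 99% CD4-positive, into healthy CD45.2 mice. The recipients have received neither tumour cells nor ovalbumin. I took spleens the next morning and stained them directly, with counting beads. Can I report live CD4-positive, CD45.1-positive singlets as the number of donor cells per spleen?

Most people would gate CD4 and then CD45.1, and that is right here. That order becomes misleading when activated donors spend days with persistent antigen, as in tumours. Many can then lack CD4, so the gate undercounts them, misses strong killers and inflates cytokine co-production, and donors must be defined by congenic marker first.

Your cells are naive and spent one night in mice without their antigen, so that cause is absent. Keep your gate, multiply donor events by beads added over beads acquired, and scale to the whole spleen.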